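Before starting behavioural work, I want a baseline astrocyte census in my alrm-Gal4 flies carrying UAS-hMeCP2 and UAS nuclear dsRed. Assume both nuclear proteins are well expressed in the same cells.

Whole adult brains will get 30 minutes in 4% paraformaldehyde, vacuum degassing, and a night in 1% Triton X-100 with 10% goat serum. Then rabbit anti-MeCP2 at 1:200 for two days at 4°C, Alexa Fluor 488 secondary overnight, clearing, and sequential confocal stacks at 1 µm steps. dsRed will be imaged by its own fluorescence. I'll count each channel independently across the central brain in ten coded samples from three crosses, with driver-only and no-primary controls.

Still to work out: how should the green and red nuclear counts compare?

The green and red counts should be essentially equal, with a ratio close to one in each brain and nearly every nucleus carrying both labels. Both proteins are well expressed in the same cells and both are nuclear, so the two channels count the same objects.

The main difference is that dsRed is already in place, while the green signal depends on antibodies reaching the nuclei. Poor penetration would leave deep nuclei red only. However, a fly brain is only roughly 200 µm thick, degassing clears air from the tracheae, and a night in 1% Triton followed by two days in primary and a night in secondary is ample for tissue this small. I do not expect a meaningful shortfall in green. Likewise, well-expressed dsRed remains readily visible after 30 minutes in paraformaldehyde and mounting in a standard fluorescent-protein-compatible clearing medium.

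Nuclei a few micrometres across will each appear in several 1 µm sections, so they should be counted as three-dimensional objects. Sequential acquisition limits bleed-through. Driver-only brains should have no specific nuclear signal in either channel, and no-primary brains should have red nuclei without green ones.

Small discrepancies, roughly a few percent, will come from thresholds and touching nuclei, and should be similar across the three crosses. Either channel can then serve as the baseline census of alrm-Gal4-positive astrocytes in the central brain.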